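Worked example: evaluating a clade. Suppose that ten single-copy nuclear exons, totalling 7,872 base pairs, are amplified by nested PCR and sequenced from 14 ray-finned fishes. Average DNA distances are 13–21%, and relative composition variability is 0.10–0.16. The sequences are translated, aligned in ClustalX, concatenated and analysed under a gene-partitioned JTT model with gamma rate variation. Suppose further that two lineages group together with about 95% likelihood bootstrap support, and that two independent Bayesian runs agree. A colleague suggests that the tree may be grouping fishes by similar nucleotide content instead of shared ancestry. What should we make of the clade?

Your colleague's concern turns on what the model actually sees. JTT was derived from replacements among closely related proteins, mostly ordinary soluble ones, and as used here it assumes that amino acid composition stays roughly constant across lineages. Conserved nuclear exons from fishes are reasonable material for it.

Shared nucleotide content can certainly attract unrelated lineages, and neither bootstrapping nor agreement between Bayesian runs would expose that bias. However, compositional differences in coding DNA sit mainly at synonymous third positions, and translation removes most of them. Your variability of 0.10–0.16 does not by itself show a comparable skew in the proteins.

Strong GC pressure can still reach proteins, favouring glycine, alanine, arginine and proline over residues with AT-rich codons. To manufacture this clade, though, it would have to drive enough parallel replacements in those two lineages to outweigh the historical signal across about 2,600 residues. At 13–21% DNA divergence, much of it synonymous, the proteins should be far from saturated, so that is unlikely.

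I would accept the clade as well supported by these genes and most likely reflecting shared ancestry. The objection would carry much more weight against a nucleotide analysis that included third positions.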